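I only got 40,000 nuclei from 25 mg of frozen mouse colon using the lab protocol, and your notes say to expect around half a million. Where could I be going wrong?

My best bet is that nuclei are staying trapped in the tissue or mucus and being lost on the strainer. Treat half a million as a rough guide, but a twelvefold shortfall is worth chasing.

On the next prep, count DAPI-stained aliquots after lysis, after filtering and after each spin, keeping the supernatants and converting to total nuclei. The step where the count falls tells you which fix you need:

- If it starts low and fragments remain, release is incomplete. Mince finely in cold lysis buffer for five to ten minutes, or add about ten Dounce strokes. Muscle-rich pieces yield less than mucosa.
- If it drops at filtration, suspect mucus. Dilute to 3 to 5 mL, use a prewetted 70 µm strainer before the 40 µm, and rinse both.
- If it drops during washes, use a swinging bucket at 500 g for five to ten minutes, include 1% BSA and leave 50 µL above the pellet.
- If you see ghosts or stringy DNA, halve the detergent or lysis time, and keep the tissue frozen until it enters the buffer.

Check your dilution factor too, and skip any gradient or sort if the suspension is already clean. If your 40,000 look intact, they may still be enough for one 10x run, though selective loss could skew the cell types.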